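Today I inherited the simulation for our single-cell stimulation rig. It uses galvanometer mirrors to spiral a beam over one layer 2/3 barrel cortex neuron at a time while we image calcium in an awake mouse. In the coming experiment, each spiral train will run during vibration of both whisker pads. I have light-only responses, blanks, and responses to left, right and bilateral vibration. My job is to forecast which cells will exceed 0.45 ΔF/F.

My first thought is to add the two responses and take something off everywhere for sensory inhibition. But that would penalise the very cells that should sum fully. Stimulating one neuron at a time does not remove the issue, since the whiskers still engage the surrounding network.

I need labels first. On held-out trials, I will get preference from the left-versus-right ROC area and responsiveness from 2 × AUC − 1, where AUC is the vibration-versus-blank ROC area.

Strongly driven contralateral cells then get light plus vibration, untouched. Untuned and ipsilateral cells get that sum minus about 0.1 ΔF/F. Suppose a driven cell and an untuned cell both have sums of 0.50. I would forecast 0.50 for the first, above our cutoff, and 0.40 for the second, below it.

Those are class averages, and I cannot assume that 0.1 transfers exactly to this rig. I will request a pilot mixing light, vibration, paired and blank trials, then plot the sum minus the paired response against responsiveness. The gap should close at the responsive end.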